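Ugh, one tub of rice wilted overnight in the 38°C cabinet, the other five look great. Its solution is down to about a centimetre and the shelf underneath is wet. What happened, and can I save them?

The tub has most likely leaked, leaving the roots too dry to keep up with transpiration at 38°C. The wet shelf and five healthy tubs point to a crack or loose fitting. A tube siphoning or an airstone splashing over the rim could do the same if you aerate them. Rice often recovers from one night of this, provided the crowns are still firm.

1. Move the plants into a sound tub now, with the roots fully covered. Use half-strength solution at about 25 to 28°C and your usual pH, typically 5.5 to 5.8. Discard the remaining solution, which may have concentrated.
2. Keep them at about 28°C in low light for a day or two. A loose clear bag will slow water loss, but keep it away from strong lamps.
3. Look for leaves unrolling within a few hours to a day. Once they have, return to normal light and full-strength solution, and wait a few days before trimming dead tissue.
4. Give doubtful plants a week. A green, elongating youngest leaf and new white roots mean they will live, even if older leaves die. Those with soft, brown bases won't.

To find the fault, dry the outside of the old tub, fill it with warm water and stand it on paper towel for a few hours with the lid and plants' weight mimicked, since hairline cracks can open under load. If the towel stays dry, check the tubing and whether the tub was tilted or knocked. Mop the shelf too, and make sure nothing has reached the electrics.

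If this is an experiment, record the incident and leave that tub out of the heat comparison, because those plants have now had drought as well. They are still fine for seed. If they were your only batch of a genotype, sow replacements with matching controls today. Marking the solution level on each tub will help you spot the next leak early.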